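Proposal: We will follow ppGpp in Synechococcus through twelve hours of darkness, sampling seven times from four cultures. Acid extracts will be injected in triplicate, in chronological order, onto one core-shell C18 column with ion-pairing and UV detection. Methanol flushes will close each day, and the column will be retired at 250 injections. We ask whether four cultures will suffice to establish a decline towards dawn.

Review: Before counting cultures, notice that sampling time and instrument use advance together. When a surface gradually collects something that cleaning misses, its response can drift, and an ordered series turns that drift into a trend. Replication only makes the false trend more convincing.

Here the dawn samples arrive last among 84 injections. In E. coli work, ppGpp can separate into overlapping sharp and flat components by injection 30–50, long before column retirement. The probable culprit is retained divalent metal. Whether cyanobacterial extracts behave likewise needs checking, but counting only the sharp component could manufacture the proposed decline.

I would randomise the order and track a ppGpp standard's area and shape from the first injection, repeating every tenth. Make chelation routine too. After confirming pH 8 tolerance, try this every 20–25 injections: 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and 30 mL of 5% acetonitrile. The methanol flush and ion-pair reloading follow.

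Washing does not guarantee that low ppGpp will be measurable by UV. Pilot extracts spiked at the expected dawn concentration, and move ppGpp to a separate strong anion-exchange run if they fail. Then choose the number of cultures from the variance of the validated assay.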